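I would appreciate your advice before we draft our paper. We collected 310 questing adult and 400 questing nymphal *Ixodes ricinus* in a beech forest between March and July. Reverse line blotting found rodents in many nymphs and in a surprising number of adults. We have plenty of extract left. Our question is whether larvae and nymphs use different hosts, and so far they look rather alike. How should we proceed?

The usual approach treats each adult's result as its nymphal meal, but that can manufacture the resemblance you see. Larval host DNA can persist through two molts. Under laboratory feeding it can be found in adults about as often as nymphal host DNA, sometimes unaccompanied, so even a rodent-only adult may be showing its larval meal.

1. Bring every extract up to three replicates, counting each host once per tick.
2. Estimate larval hosts from the questing nymphs.
3. Report adults as "larval or nymphal meal, stage unresolved." Accept two hosts when controls are clean and cross-hybridization is excluded.
4. Express rodents as a share of all host detections in adults (A) and nymphs (L). Assuming similar cohorts and detectability, their nymphal share is roughly (A − fL)/(1 − f). Try widely differing larval fractions f, omitting those that yield negative shares, and claim only what survives them all.

Laboratory support is modest and inconsistent, so borrow no fixed f. Check your interpretation against nymphs removed from animals in that forest.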